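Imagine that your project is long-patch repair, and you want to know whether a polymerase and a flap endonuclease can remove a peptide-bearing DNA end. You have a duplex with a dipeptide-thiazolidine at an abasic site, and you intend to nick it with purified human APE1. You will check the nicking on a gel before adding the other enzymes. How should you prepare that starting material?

Most of us would reach for standard AP endonuclease buffer and, on seeing little cleavage, add more enzyme. You can go to micromolar APE1 that way and still have mostly uncut adduct. Worse, any ordinary abasic contaminant will be cut, and you could end up studying its repair instead.

The thing to change is magnesium. At 0.1 mM MgCl2 and pH 6.8, APE1 cuts immediately 5′ to the intact adduct. Take the pH up to 7.5 and you lose some activity. Take the magnesium up to 10 mM and you lose all detectable incision.

So set up a pair of reactions at 30°C. Put 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA in both. Give one 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and the other 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Remember that EDTA from your stocks takes magnesium out of play.

Heat destroys this substrate. You can, for instance, anneal 60 fmol of labelled strand to 200 fmol of complement per 10 µl at 4°C for ten minutes.

Now titrate in low magnesium. At that 6 nM duplex, the gains stop at 10–20 nM APE1, and from there you simply wait. Sample between 5 and 40 minutes, expecting a quick start and then a half-life of around a quarter of an hour. When you scale up the DNA concentration, titrate again.

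Run 20% urea-PAGE and watch the adduct band disappear, because a 5′-labelled product looks the same whichever lesion it came from. Make sure the adduct persists with no enzyme and with APE1 plus 10 mM EDTA, and load abasic and lesion-free controls.

Then move the label to the 3′ end. True incision gives a downstream fragment that carries the peptide and trails the abasic product. If you see only the abasic size, suspect reversal or contamination. Add your polymerase and flap endonuclease only once you have the trailing fragment.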